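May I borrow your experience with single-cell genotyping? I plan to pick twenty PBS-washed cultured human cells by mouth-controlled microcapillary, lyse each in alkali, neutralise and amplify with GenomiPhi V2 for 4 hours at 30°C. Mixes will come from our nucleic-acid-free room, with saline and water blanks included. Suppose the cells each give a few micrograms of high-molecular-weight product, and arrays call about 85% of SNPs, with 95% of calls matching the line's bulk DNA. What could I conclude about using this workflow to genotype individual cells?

You could conclude that the workflow recovers useful genome-wide genotypes from individual cells of this line, with the missing calls and errors expected of single-cell amplification. Calling 85% of SNPs at 95% concordance means that about 81% of all assayed SNPs come back correct.

My first thought is stray human DNA, because a cell holds only about 6 pg and phi29 will amplify whatever is present, including anything you shed while picking. But would that fit your result? An unrelated person's genotypes would match the line at very roughly half to two thirds of common array SNPs, far below 95%. A substantial mixture would also add foreign alleles at many sites where the line is homozygous. Contamination large enough to explain your product therefore doesn't fit that agreement with bulk DNA. Washing the cells reduces free DNA from the culture, and the clean-room mixes and blanks cover the other obvious routes.

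Even product in the blanks would not by itself change my view. These reactions can generate DNA from primer artefacts or trace reagent DNA when they have no proper template. The micrograms tell you that you have enough material for an array, while the matching genotypes tell you that you amplified the right genome.

As for the 5% that disagree, I would expect mostly allele dropout. Each allele starts as only one or two copies, so uneven early amplification can make a heterozygous site look homozygous. If roughly a quarter of the called sites are truly heterozygous and the errors fall mainly there, about one in five of those would be miscalled. I would report heterozygous and homozygous concordance separately for that reason.

So go ahead with it for identifying cells and building broad SNP profiles, and use neighbouring markers or additional cells when a decision rests on one particular genotype.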